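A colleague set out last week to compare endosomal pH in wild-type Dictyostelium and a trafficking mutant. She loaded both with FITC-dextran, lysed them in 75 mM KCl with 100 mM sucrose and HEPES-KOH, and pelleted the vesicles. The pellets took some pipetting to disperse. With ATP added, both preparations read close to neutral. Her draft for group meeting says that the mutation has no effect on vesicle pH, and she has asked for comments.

The conclusion is premature, because even the wild type was not acidic. Fresh vesicles supplied with ATP should read around pH 6.2, and two collapsed gradients would look alike whatever the mutation does.

The main suspect is the KCl. More than about 25 mM monovalent ions can cause both sticky vesicles and alkalinization. The likely explanation is that protons escape in exchange for outside cations while the pump lacks warmth and fuel. Supplying ATP at the end does not guarantee recovery, so she should repeat the isolation as follows.

1. Combine 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl and 1 mM MgCl₂, with 1 mM dithiothreitol added just before use. Adjust to pH 7.3 with Tris, as KOH would put potassium back. Keep the sucrose at full strength, since even brief dilution can destroy the gradient.
2. Label log-phase cultures for two hours with 2 mg/ml FITC-dextran, then wash them.
3. After five minutes on ice in five volumes of the new buffer, lyse by filtering twice through 5 µm polycarbonate.
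4. Remove debris at 4 °C with successive spins of 1,000×g for five minutes, then 2,000×g and 4,000×g for ten minutes apiece. Sediment the vesicles at 20,000×g for ten minutes, and purify no further.
5. Disperse them in that buffer supplemented with 1 mM ATP and 10 mg/ml bovine serum albumin. Assay straight away, because freezing adds roughly 0.4 pH units.
6. Record emission at 518 nm, and convert the 494/450 nm excitation ratio using pH standards. Finish with 2 µM nigericin, which should shift the reading toward 7.3.

Salt is not yet proven guilty, since the limit rests on thin evidence and results elsewhere are mixed. She should also prepare wild-type vesicles over a range of KCl concentrations, balancing osmolarity with sucrose, and score acidity and clumping. Once the wild type stays acidic, the mutant comparison will be meaningful.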